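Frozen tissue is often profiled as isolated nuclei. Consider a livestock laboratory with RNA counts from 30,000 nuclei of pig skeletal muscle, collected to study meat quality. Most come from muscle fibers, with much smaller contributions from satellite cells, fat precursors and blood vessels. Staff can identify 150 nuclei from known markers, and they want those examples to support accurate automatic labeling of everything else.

Cleaning the data and choosing the examples are separate jobs. Remove doublets with a dedicated tool, then spend the labels where the classifier is least sure.

Seed the training set with about 20 nuclei, visiting each expected type in rotation and labeling the available nucleus with the highest average marker expression. Fit a random forest to about 20 principal components. From its class probabilities, obtain each unlabeled nucleus's entropy, H = −Σ p log₂ p. Annotate the ten highest, setting aside any evident artifacts, and refit until the budget is used. Confirm that every expected type appears, because close relatives can hide behind confident predictions.

Aiming lower, around the 75th percentile, looks like a way to keep some benefit while dodging doublets. With cleaned data it typically falls behind even random selection, possibly because it sacrifices both difficult cases and broad coverage.

The margins for muscle nuclei need checking, and the ranking is unsettled for heavily contaminated or poorly labeled data. Given an annotated reference, compare with random selection using equal budgets, about ten splits and held-out balanced accuracy.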